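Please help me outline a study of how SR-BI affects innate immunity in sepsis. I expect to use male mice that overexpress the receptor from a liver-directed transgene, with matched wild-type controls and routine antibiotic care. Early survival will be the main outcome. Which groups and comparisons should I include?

The customary design compares two genotypes and calls the difference immune, which overlooks the adrenals. In these males the glands express almost no transgene, yet are nearly stripped of lipid at rest and underproduce corticosterone during sepsis.

Try randomizing each genotype to vehicle or combined glucocorticoid and mineralocorticoid. Start small, because the wild-type response to that combination isn't established. A vanishing genotype gap can mean that steroids harmed the controls. Make treatment versus vehicle within each genotype your test of rescue, and run it before drawing conclusions about immunity.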